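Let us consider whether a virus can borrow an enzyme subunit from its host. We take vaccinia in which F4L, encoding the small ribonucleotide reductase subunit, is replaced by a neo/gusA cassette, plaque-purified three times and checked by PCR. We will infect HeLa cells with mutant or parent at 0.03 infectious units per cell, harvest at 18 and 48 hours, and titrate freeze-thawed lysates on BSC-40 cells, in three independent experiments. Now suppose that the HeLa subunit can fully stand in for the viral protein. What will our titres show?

Let's draw the two infections side by side. At 0.03 infectious units per cell, about 3% of cells start infected. The 18-hour harvest mostly reflects the first round and early spread, while the 48-hour harvest includes further rounds that would compound any defect. If the HeLa subunit fully replaces F4, both viruses have an adequate nucleotide supply at each round.

Now we ask what else differs. We grow in human cells but count on monkey cells, where substitution might be less complete. Could we undercount the mutant? Its plaques would have to fail or become invisible, because a smaller plaque still counts as one. BSC-40 cells are highly permissive, and this mutant has already been plaque-purified three times, so a large counting loss is unlikely if we let the plaques develop properly. If the stocks were also titrated on BSC-40, a constant plating difference would largely cancel until the HeLa cultures approached saturation.

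We also have a neo/gusA cassette in only one virus. It could burden the virus or disturb neighbouring genes, but vaccinia generally tolerates such markers well, and nothing here suggests a cost approaching the several-fold change that would alter our reading.

So we expect mutant and parent titres to match within ordinary titration scatter, roughly twofold, at both 18 and 48 hours. Both should rise substantially between harvests, with no consistent or widening gap.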